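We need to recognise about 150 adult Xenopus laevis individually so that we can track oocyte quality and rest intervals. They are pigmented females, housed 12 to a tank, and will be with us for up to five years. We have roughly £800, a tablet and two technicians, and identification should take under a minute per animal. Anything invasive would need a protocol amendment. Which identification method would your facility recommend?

I'd use photographs of the dorsal pattern, which is distinctive and stable enough in pigmented adults, and you only need to distinguish 12 at a time.

1. Photograph each female from above in a shallow tub of water under diffuse light. A stand, lamp and tub should cost under £150.
2. Make a tablet page for each tank, linking photos to IDs, collection dates, oocyte quality and next permitted use.
3. Match on the shape of markings, since overall darkness changes, and house lookalikes separately.
4. Time both technicians on one tank, blind, before doing the rest.
5. Update photos every six to twelve months and log every transfer.

If tanks are often mixed, PIT tags are better and should roughly fit your budget, but need the amendment.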